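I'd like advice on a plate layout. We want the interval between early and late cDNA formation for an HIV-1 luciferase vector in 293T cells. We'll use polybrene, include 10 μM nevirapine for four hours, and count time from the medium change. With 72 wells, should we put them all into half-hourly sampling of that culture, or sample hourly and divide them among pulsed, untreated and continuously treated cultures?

Look first at how you define zero. You are letting something you do to the dish stand for an event inside the cells. Whenever those two are separated by a recovery period, that period gets silently added to the process being timed.

Your action is the medium change, and the event is renewed DNA synthesis. After four hours of 10 μM nevirapine, synthesis in 293T cells stays inhibited, and nobody has established why. Expect a flat or creeping curve with no catch-up burst. Because late products suffer more than early ones, you could report a drug aftereffect as a long natural interval, however finely you sampled.

Take the second layout. Three conditions in triplicate give you eight harvests each: zero, hourly for six hours, and the next day to distinguish delay from permanent loss. Count from washout for both drug conditions and from infection for the untreated one, and match the medium changes. Continuous drug shows how much synthesis merely leaks through the block. Using one untreated reference, compare the slope after washout with the untreated initial rise. Unless it shows a prompt restart, take your interval from the untreated wells.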